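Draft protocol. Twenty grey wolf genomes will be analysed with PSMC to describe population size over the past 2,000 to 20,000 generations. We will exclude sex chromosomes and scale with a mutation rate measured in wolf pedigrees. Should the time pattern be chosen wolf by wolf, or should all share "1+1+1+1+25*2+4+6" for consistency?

Comments. The customary objection, a mutation rate borrowed from another species, doesn't apply to your pedigree estimate.

A shared pattern, however, presumes that one model form suits all the data, and where it doesn't, estimates bend to accommodate it. Forcing the standard stability curve through RNase H's unexplained plateau in the cold likewise lowers that protein's fitted heat capacity of unfolding.

Here recent population size gives way, and one inflated interval can pass for an expansion and collapse. Dividing the first interval can cause this as well as cure it, depending on the individual, probably because finer intervals contain less information. Choose wolf by wolf.

1. Run each genome with the undivided "4+25*2+4+6", with "2+2+25*2+4+6" and with "1+1+1+1+25*2+4+6".
2. Keep and report the pattern with the smallest single-interval spikes, without penalizing broad rises.
3. Confirm any recent difference between wolves under a shared pattern.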